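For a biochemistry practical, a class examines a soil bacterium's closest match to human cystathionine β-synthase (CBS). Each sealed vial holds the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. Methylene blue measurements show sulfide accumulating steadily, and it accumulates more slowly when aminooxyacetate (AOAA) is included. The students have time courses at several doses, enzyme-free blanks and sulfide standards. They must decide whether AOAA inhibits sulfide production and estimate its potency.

A sulfide measurement reports production minus consumption, so its meaning depends on which reactions can run in the sample.

**Question 1. When would that balance complicate an AOAA experiment?**
It does so in cells whose apparent CBS is really a cysteine synthase such as CysK. That enzyme combines sulfide with O-acetylserine and uses pyridoxal phosphate, the cofactor AOAA attacks. While a separate producer stays active, AOAA can increase H₂S release, most likely by stopping this uptake.

**Question 2. Could such a sink operate in these vials?**
It could not. They contain one purified protein and no O-acetylserine, so the cysteine synthase reaction lacks a substrate. There is also no second enzyme supplying sulfide. Slower accumulation therefore means slower production.

**Question 3. How should the class estimate potency?**
The ordinary analysis is correct. Convert absorbance to sulfide with the standards, subtract the blanks and take the initial slopes. Calculate percent inhibition as 100 × (1 − treated rate/untreated rate). Plot this against log dose and report the concentration giving half inhibition under these conditions.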